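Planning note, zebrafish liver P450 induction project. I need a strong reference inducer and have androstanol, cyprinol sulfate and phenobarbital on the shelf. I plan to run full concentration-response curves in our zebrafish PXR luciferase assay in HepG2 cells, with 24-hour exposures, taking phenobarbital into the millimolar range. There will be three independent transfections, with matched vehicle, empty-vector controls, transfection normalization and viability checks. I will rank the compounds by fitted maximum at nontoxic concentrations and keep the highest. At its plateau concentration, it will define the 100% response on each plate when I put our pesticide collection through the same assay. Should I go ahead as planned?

Each compound must first stay in solution and reach the receptor. Androstanol is hydrophobic and may be lost to plastic or serum proteins, or metabolized over 24 hours. Cyprinol sulfate is charged, and HepG2 cells express little of the main bile salt uptake transporters, so it could look weak despite being a good zebrafish PXR agonist. Phenobarbital enters readily but has low potency, which your millimolar range allows for. Your ranking may therefore differ from the compounds' intrinsic efficacies.

That would matter if you were identifying the best natural ligand or choosing a treatment for live fish. Here, though, the winner will serve as a reference in the same cells, with the same exposure and readout. A compound that cannot get into those cells would be a poor reference, and passing it over costs you nothing. Adding a transporter would answer a question you do not need to settle.

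Once inside, a compound could raise luciferase through endogenous human factors or lower it through toxicity, particularly with millimolar phenobarbital. The empty-vector controls and viability checks address these possibilities, while matched vehicle and transfection normalization cover solvent effects and DNA delivery. A fitted maximum could be unreliable if toxicity cuts a curve short, but full curves from three transfections will show whether the nontoxic plateau your plan calls for exists.

Finally, the winner's response becomes the denominator for each pesticide. It need not be the greatest response the receptor can produce, provided it is strong and reproducible. A more effective pesticide will simply read above 100%, with the order of the pesticides unchanged, and having the reference on every plate accounts for variation between runs.

None of these risks materially threatens the choice of a reference for this assay, so go ahead as planned.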